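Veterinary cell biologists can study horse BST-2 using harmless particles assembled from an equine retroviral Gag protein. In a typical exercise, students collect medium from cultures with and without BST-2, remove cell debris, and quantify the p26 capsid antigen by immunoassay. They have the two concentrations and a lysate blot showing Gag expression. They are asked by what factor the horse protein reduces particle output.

Dividing the two concentrations gives only a probable lower bound. Once particles are tethered, most antigen left in the medium may be soluble, so an apparent 5–8-fold reduction can mask one of roughly 20–40-fold. Because laboratories have reached differing results, check each system directly.

Keep some starting medium and ultracentrifuge equal volumes through 20% sucrose. Confirm that antigen in the pellet and remaining liquid totals the starting amount. Normalize each pellet to cellular Gag, then divide the value without BST-2 by the value with it.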